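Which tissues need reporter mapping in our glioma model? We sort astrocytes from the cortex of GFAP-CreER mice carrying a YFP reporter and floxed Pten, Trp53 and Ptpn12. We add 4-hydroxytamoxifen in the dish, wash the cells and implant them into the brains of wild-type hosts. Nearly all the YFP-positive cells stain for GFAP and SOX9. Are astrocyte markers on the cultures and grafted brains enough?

Your YFP signal arises from recombination in the dish and passes to the descendants of those sorted cells. When a GFAP-CreER mouse itself receives tamoxifen, rare skin endothelial cells can also recombine and, with these three genes, produce angiosarcomas. That design calls for CD31 staining and a deliberate search of skin vessels. Your hosts are wild type, so their endothelium has neither the driver nor floxed alleles. Go ahead with your astrocyte panel, confirm the deletions in the cultures by PCR, and map the grafts in brain sections.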